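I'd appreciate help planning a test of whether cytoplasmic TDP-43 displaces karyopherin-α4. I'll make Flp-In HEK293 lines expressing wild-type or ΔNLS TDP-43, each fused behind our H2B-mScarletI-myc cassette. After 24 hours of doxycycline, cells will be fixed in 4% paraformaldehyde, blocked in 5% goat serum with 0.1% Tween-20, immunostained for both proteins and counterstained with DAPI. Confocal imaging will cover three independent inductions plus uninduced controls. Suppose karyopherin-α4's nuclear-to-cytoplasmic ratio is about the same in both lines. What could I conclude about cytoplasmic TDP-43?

Let's follow the ΔNLS protein from the ribosome. As described, we make one polypeptide containing H2B, mScarletI, myc and TDP-43, with no cleavage or ribosome-skipping sequence between them. We need it to accumulate in the cytoplasm, so we should ask where each part sends it.

Could mScarletI-myc redirect it? Neither component has a strong targeting signal, and although the extra bulk slows passive passage through nuclear pores, it is unlikely to decide the outcome. H2B is different. It is a histone, with its own import signals, and once inside the nucleus it is assembled into chromatin and exchanges slowly. Disabling TDP-43's NLS leaves all of that intact. We should therefore expect both fusions to be predominantly nuclear, with little of the cytoplasmic TDP-43 that the comparison requires.

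Next we fix and stain. If 0.1% Tween-20 is our only permeabilisation after paraformaldehyde, antibodies may reach the nucleus poorly, lowering the apparent karyopherin-α4 ratio in both lines and compressing any difference. A short Triton X-100 step addresses that, although it cannot rescue the construct. Direct mScarletI fluorescence against DAPI will tell us where the fusion is regardless of antibody access.

So from similar ratios we could conclude essentially nothing about cytoplasmic TDP-43. Most likely we would have compared two lines with chromatin-tethered TDP-43, and never tested displacement. Before making the lines, we should remove H2B and use myc or mScarletI alone, or put a 2A sequence or IRES between the nuclear reporter and separately tagged TDP-43. With 2A, we should confirm separation by western blot. Once we see that wild type is nuclear and ΔNLS substantially cytoplasmic at 24 hours, at comparable expression, the karyopherin-α4 ratio becomes a meaningful test.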